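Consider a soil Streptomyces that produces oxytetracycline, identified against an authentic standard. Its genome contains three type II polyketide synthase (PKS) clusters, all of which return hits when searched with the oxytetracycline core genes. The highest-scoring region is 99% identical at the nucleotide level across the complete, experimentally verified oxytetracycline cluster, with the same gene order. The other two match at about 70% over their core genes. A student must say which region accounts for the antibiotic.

The weight of a similarity score depends on what was matched. Ranking becomes unreliable when several candidates resemble a few core genes at moderate identity, because those genes record ancestry better than product structure. In that setting, a lower-scoring cluster with a complete minimal PKS and the genes for the product's distinctive decorations should be the first hypothesis for the whole molecule.

Here the match is nearly identical across an entire verified pathway, including its tailoring genes. The student should assign oxytetracycline to the top-scoring region and finish the annotation in the ordinary way.

1. Inspect the alignment for frameshifts, premature stops and deletions. Confirm that the ketosynthase, chain length factor, acyl carrier protein and tailoring enzymes have intact reading frames.

2. Transfer the gene annotations, and record the reference accession, identity and coverage. State that the assignment rests on homology across the whole cluster.

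3. Annotate the other two regions separately. Their moderate scores are expected of related synthases and give no reason to propose that they contribute to oxytetracycline.

This completes the student's task. A project needing direct proof in this isolate would compare expression of the candidates in producing and nonproducing cultures, inactivate the assigned ketosynthase, and show that complementation restores the lost product. Sufficiency would be tested by expressing the entire cluster in another host, with and without a pathway activator, because a transferred cluster can remain silent.

How often rankings mislead at moderate identity is unknown, and experience with tailoring genes as a guide varies among laboratories. Readers should check in their own work that the alignment spans the full reference and that the original publication demonstrated its function. Both conditions are met in this example, so the best match stands.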